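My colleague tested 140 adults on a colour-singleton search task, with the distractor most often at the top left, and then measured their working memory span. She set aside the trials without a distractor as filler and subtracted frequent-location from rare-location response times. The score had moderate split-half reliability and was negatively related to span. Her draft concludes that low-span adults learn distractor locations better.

Those filler trials are her only baseline for capture. Low-span adults may simply be more distracted, leaving more slowing for learning to remove. She should divide the rare-location trials, using half for suppression and half for capture (rare minus absent), then report the partial correlation of suppression with span, controlling for capture. If it vanishes, she cannot distinguish learning from distractibility.

Her reliability may also depend on a few extreme adults. She should identify bivariate outliers on the split-half scatterplot and recalculate reliability and both correlations without them before keeping that conclusion.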